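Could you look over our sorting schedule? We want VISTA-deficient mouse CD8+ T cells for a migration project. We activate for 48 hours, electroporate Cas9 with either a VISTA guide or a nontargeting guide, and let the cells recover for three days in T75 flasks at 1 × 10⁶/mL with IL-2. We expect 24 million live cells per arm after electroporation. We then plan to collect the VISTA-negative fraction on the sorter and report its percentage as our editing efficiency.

Your recovery culture needs changing. When mouse CD8+ blasts are reseeded under approximately 3 × 10⁶/mL, surface VISTA fades within 24 hours even though the gene is intact. Unedited cells would fall into your negative gate, inflating the efficiency and contaminating the product. Activation itself is compatible with lasting expression.

1. Calibrate with nontargeting cells first, because the cutoff comes from a single group and its mechanism is unknown. Plate them at 0.5, 1, 2, 3 and 5 × 10⁶/mL in the vessel you will use. Measure VISTA against an isotype control before plating, at 24 hours and on day three. Take the lowest concentration that maintains signal and survival.

2. Set the recovery volume from the live count. This is the step that matters most. Unless calibration says otherwise, maximum mL = live cells ÷ (3 × 10⁶). Each arm therefore gets 8 mL at most, where you had planned 24 mL. Recalculate after any wash or split.

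3. Replace the flasks with flat-bottom 96-well plates. I suggest 200 µL per well, giving 40 wells per arm. If you need something larger, also aim for about 2 × 10⁶ cells/cm², calculated as concentration × volume ÷ growth area. That is a precaution, since cell contact may matter.

4. Inspect medium color and viability daily. To feed, withdraw some supernatant and restore the same volume. Hold both arms at equal density.

5. On sorting day, take cells from the wells just before staining, keep them cold and sort promptly. Do not give them a preliminary rest in extra medium.

6. Run the nontargeting arm first. It must be clearly positive before a negative gate can identify edited cells. If both arms are negative, postpone the sort, because the stain cannot tell you whether the guide worked.

7. Return sorted cells and controls to dense culture, and dilute only as a short migration assay begins. Otherwise, your controls may lack surface VISTA too.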